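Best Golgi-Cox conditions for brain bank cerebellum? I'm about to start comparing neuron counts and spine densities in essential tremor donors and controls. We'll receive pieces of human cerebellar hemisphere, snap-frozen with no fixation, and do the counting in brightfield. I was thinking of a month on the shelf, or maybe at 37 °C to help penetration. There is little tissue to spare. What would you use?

Put the jar in ice water and leave it there for 30 days. For your material, a month on the shelf reveals only about 25% as many neurons as impregnation near 0 °C, and at 37 °C you will struggle to see spines at all. Warm slides are deceptive, because the occasional far-reaching dendrite makes the preparation look successful.

Here is the whole impregnation:

1. Let the tissue thaw and slice it into 3 mm slabs.
2. Place these in a solution containing 1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate. Treat the liquid and its waste as toxic.
3. Set the closed jar in an ice-water bath, exclude light, and replenish the ice as it melts. Don't simply use a fridge shelf, as 4 °C gives roughly 20% fewer neurons.
4. Swap in fresh solution on days 1, 8, 15, 22 and 28.
5. Remove the slabs on day 30 and continue with your normal processing. If you stop on day 15, you get about as many neurons but fewer spines and branches.

Treat patients and controls identically, since temperature itself changes both of your outcomes. Stick with Golgi-Cox, too. Silver nitrate versions mostly give you blood vessels in the cold.

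As for why it works, autolysis is a candidate, because thawed brain degrades rapidly in warm saline and slowly on ice. However, the stain is a fixative, so the real explanation might lie in how the precipitate forms.

The price is the wait and a shorter maximum visible dendritic reach, down by about 15% against the shelf and 30% against the incubator. I'd stay warm if you were chasing the longest dendrites of a few cells, already had a warm method that gave plenty of well-filled spiny neurons, or were halfway through a warm-stained series. You're starting a new counting project, so run both groups in ice water.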